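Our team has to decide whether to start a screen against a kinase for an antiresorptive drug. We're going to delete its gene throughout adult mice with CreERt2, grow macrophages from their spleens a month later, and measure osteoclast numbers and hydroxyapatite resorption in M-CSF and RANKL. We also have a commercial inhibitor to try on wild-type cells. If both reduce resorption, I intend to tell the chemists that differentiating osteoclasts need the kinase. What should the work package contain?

A quick positive could send your chemists after a kinase that differentiating osteoclasts can do without. With marrow macrophages, body-wide deletion can produce an osteoclast phenotype that deletion in culture fails to reproduce, so take the same possibility seriously for spleen. The inhibitor cannot settle this, since it could block differentiation through another target.

Add cultures from tamoxifen-naive floxed mice, both with and without CreERt2. Once macrophages are established in M-CSF, give half of each culture 300 nM 4-hydroxytamoxifen and half vehicle for three days. Allow three drug-free days, blot for the kinase, and start RANKL. Read resorption after a week and cell counts at 10–14 days. Judge each deletion route against Cre-negative controls that received the same treatment.

Put the inhibitor on the deleted cells too. Any suppression that persists without the kinase points to another target.

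Tell the chemists that an intrinsic requirement is supported if both deletions reduce resorption. If only deletion in the mouse does, tell them that you detected no requirement from macrophages onward.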